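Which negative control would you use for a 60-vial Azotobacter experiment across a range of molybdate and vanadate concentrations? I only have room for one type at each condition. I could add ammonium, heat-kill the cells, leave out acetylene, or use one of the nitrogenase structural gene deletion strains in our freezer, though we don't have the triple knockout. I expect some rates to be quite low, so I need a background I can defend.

I'd use heat-killed cells with the full acetylene dose, in the matching medium at each metal condition. At low rates, your main background is usually ethylene contaminating the acetylene, and this control captures it while matching the liquid, biomass and stopper.

Leaving out acetylene misses that background. Ammonium can leave residual activity, and your deletion strains retain at least one nitrogenase whose expression may change across your metal series. Even A. vinelandii lacking vnfDGK and anfDGK can make about as much ethylene as its parent in Mo-depleted medium with vanadate, possibly by putting FeV cofactor into NifDK.

Autoclave culture aliquots for 15 to 20 minutes at 121 °C, cool them, then dispense into fresh vials. Heat them separately from the assay stoppers, since hot rubber can release ethylene. Add 10% acetylene from the same batch, and incubate and sample alongside the live vials.

Take three or four time points and compare live and killed slopes. If the blanks agree across conditions, pool them and set the detection limit at their mean slope plus three standard deviations, reporting anything lower as below detection. Use a separate syringe for high samples so carryover doesn't inflate that limit.

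Killed cells won't reveal ethylene made independently of acetylene, so check a few live vials without acetylene on a day before the main run.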